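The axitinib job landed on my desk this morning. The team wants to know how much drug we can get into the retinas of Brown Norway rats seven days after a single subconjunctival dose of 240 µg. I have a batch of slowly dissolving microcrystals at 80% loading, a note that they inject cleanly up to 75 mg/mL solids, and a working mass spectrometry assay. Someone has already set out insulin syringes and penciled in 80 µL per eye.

First I'll cut the volume to the least I can deliver reliably. Dose over the product of loading and maximum solids concentration gives 240/(0.8 × 75) = 4 µL, so I need a microliter syringe. I'll resuspend before every fill and assay trial shots, in case crystals settle or lodge in the dead space.

My instinct was that 80 µL would do better by wetting more sclera. Yet a tight deposit of slow-dissolving particles can yield several times the retinal level. I was overlooking that extra spread could also feed the conjunctival circulation and lymphatics.

I'll aim posteriorly and write down any reflux. At dissection I must keep choroid and pigment epithelium out of the retinal sample.

There isn't enough evidence to promise a particular gain for axitinib, so 80 µL stays as a comparator, with the same crystals and excipients in more saline. The assay has to reach that group's lower levels. Measuring leftover depot early and late should tell me whether any deficit arose at injection or through quicker clearance.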